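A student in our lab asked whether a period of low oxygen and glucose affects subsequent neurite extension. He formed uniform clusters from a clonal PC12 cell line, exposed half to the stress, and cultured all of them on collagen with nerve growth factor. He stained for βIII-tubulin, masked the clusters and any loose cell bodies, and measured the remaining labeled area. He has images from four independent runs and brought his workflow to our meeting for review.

The natural first choice is to compare labeled area between conditions, and the review supported it. The same readout can mislead with retinal explants after ischemia, where extra Müller cells and astrocytes spread outward and some express βIII-tubulin. Those cultures call for GFAP co-staining and counts of GFAP-negative axons at a fixed distance. His clusters come from a clonal PC12 line, which supplies neither type of glial cell, so that precaution would add nothing.

He should keep his workflow. That means capturing all the outgrowth at a constant exposure, drawing masks without knowing the treatment, and using one threshold for both conditions within a run. After confirming that cluster sizes are similar, he should average the neurite area per cluster for each condition in each run. The four runs then provide four paired comparisons, since clusters from the same run are not independent replicates. He can report whatever difference he finds, with its uncertainty, as the effect of the stress on PC12 neurite area.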